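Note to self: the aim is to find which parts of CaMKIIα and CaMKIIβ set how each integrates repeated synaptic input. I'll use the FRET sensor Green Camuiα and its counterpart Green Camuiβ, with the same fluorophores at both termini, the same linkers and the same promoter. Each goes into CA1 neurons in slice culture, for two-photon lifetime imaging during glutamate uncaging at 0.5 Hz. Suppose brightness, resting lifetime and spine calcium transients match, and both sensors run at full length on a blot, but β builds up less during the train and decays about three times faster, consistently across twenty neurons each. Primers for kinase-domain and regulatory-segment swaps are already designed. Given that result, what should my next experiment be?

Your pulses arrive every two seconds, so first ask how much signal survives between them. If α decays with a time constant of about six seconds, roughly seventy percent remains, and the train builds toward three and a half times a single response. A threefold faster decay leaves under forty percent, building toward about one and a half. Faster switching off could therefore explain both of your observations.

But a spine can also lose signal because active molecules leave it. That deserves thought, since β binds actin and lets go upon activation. How quickly it leaves depends partly on its size, so ask what you know about the size of these sensors in their native state. The blot shows intact chains, but it takes complexes apart. Matching brightness, resting lifetime and calcium does not count subunits either.

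That gap matters for switching off as well as for escape. Sustained activity depends on one subunit phosphorylating the next within the holoenzyme. If terminal fluorophores hindered ring formation in β, you could see briefer responses and less summation even if the native isoforms integrated identically. A design that is harmless in α need not be harmless in its relative.

Your observations cannot say whether assembly is disturbed, or by how much. They fit both that explanation and a real isoform difference, and chimeras would not cleanly separate the two.

Measure oligomeric state next. Express each sensor in a cell line and analyse the cleared lysate by size-exclusion chromatography with fluorescence detection, using a singly tagged CaMKII as the assembled reference. Start the swaps only once β elutes mainly as a holoenzyme, rebuilding it if much of the signal comes off late. I am confident in that order of work, while leaving open that the isoforms really differ.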